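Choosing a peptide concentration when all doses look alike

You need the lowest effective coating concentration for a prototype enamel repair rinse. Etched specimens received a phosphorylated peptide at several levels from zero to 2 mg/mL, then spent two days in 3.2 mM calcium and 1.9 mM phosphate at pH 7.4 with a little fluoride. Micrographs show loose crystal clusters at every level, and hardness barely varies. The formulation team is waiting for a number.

Repeat the dose series in artificial saliva for about six days before naming a concentration. Your buffer is strongly supersaturated, and the clusters at zero dose show that it deposits mineral without any peptide. Spontaneous precipitation is probably masking any dose response, fluoride notwithstanding. Picking the cheapest level or adding more peptide would therefore be guesswork.

Record the new medium's composition and test it without specimens for 24 hours at 37 °C. If sediment forms or extinction at 405 nm increases, cut calcium, phosphate or pH and test again. Include zero-dose and unmodified-peptide specimens, which should acquire little deposit. Supply fresh medium each day, sampling halfway through and at the end.

Plot nanoindentation hardness recovery, (treated − etched)/(sound − etched), against dose. Select the lowest dose that reaches a plateau above the controls and shows aligned crystals continuous with the enamel in cross-section. If ordered layers are confined to coated specimens but still thin, continue incubating before choosing. Six days is a starting point drawn from sparse laboratory evidence, so check it against your two sampling times.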